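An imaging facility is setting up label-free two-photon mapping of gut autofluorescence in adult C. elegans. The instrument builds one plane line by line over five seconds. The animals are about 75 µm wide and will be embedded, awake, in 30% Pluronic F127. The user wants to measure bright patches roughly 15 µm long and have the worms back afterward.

Each scan line records a different moment, so distortion across a frame is approximately speed multiplied by frame time. For an uncompressed adult in gel, that is about 120 µm over five seconds. Speed inferred from burrowing through a gel layer can understate this tenfold.

Distortion must be well below 15 µm. Light confinement with 40 µm spacers leaves around 24 µm and therefore fails. With 30 µm spacers, glass friction and gel together reduce it to 1–2 µm. The required compression, 1 − (spacer diameter / original worm width), is about 0.5–0.6, and here it equals 0.6.

To obtain it, suspend 30 µm polystyrene beads in 30% w/v F127 at 4°C. Ring a 10 µL drop of worms with suspension, coat a coverslip, and seat it on a bead monolayer within two minutes. Let it gel near 25°C. Scan the mid-body for up to ten minutes, which adults tolerate well, then release them with buffer.

Not every lab gets the same stillness, so repeat frames in several animals and measure landmark displacement before trusting patch dimensions.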